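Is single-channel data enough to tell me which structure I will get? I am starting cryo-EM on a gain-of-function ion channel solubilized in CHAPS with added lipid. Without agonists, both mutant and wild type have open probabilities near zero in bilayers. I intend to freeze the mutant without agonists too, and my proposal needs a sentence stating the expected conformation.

It can suggest a trend, but you need recordings under mild stimulation. Two channels can both be silent at rest even though one needs only a slight push to open. The cryo-EM preparation may provide that push. In CHAPS with lipid, a sensitized ryanodine receptor can be predominantly open while wild type remains closed.

Give both proteins the same weak stimulus in bilayers. For ryanodine receptors, 2 mM ATP at 40 nM free calcium is suitable. If the mutant responds much more strongly, write that an open majority is possible and that closed particles may be hard to obtain.

Next, collect pilots of mutant and wild type with identical detergent, buffer, grid support and processing. Judge opening at the inner helices and gate. The samples should rank by open fraction as they do by stimulated activity, although the values need not agree. Report the fractions as a comparison within that preparation, never as physiological open probabilities.

This reasoning rests on limited ryanodine receptor evidence, with detergent the likely but unproven cause. For another channel, use those paired pilots to learn which way the preparation pushes.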